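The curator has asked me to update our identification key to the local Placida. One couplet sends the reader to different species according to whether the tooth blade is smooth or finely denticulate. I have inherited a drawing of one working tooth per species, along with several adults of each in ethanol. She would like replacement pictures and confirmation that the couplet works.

My first thought was to photograph the teeth that were drawn, but that assumes one tooth speaks for its ribbon. In the related Elysia, a smooth active tooth can share a radula with denticulate descending teeth. I don't know whether Placida does this, and the Elysia evidence is slim, so I need to look in several adults.

I'll mount the radulae sideways, take overviews and count positions both ways from the active tooth. Most of my effort goes into scanning electron close-ups of every exposed, mature edge, right through both limbs, even if the first few match. Each gets a position, a damage note and a score. Smooth requires a second look with the stage tilted, while dirty, hidden or broken means unscorable. Then I'll tally denticulate over scorable teeth by animal and limb.

If any ribbon has both states, I'll figure both and write "smooth or finely denticulate within one radula". That slug could key out as two species, so the couplet would need other characters. Meanwhile, the old smooth drawing remains unconfirmed.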